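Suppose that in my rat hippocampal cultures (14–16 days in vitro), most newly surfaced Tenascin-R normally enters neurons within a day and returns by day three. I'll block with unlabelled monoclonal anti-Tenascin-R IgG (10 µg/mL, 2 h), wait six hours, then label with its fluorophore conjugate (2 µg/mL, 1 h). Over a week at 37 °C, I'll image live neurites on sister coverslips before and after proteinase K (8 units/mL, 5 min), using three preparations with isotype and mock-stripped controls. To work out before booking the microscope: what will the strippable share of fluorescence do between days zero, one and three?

The strippable share should be high on day zero, fall to a low point around day one, and rise again by day three, although probably not all the way to its starting value.

The block covers Tenascin-R already outside the cells, so the conjugate mainly marks molecules that surfaced during the following six hours or so. Immediately after labelling, most of that signal is extracellular, and proteinase K should remove it. By day one, most of the labelled protein is inside neurons, where a five-minute digestion cannot reach it. By day three, it has returned to the surface and can be stripped again.

Could the antibody come off inside the cell, so that the dye stops following Tenascin-R? To erase the rebound, most of it would have to detach or be degraded along the way. Early and recycling endosomes are only mildly acidic, at roughly pH 6 to 6.5, which most antibody complexes tolerate, and an IgG can hold a multimeric protein with both arms. The much harsher conditions of lysosomes mainly affect the portion that would not return anyway. Some stranded dye should therefore make the recovery incomplete without changing the pattern. Likewise, any labelling of old surface protein will make the dip shallower without shifting its timing.

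For each coverslip, I'll subtract the isotype background and calculate the fraction of neurite fluorescence lost on digestion, corrected for the loss in mock-stripped controls. Using this ratio means that a gradual decline in total brightness over the week won't be mistaken for internalisation. Each time point needs its own sister coverslip because stripping is destructive, and the three preparations are the independent replicates.

I'll book the essential sessions for immediately after labelling, 24 hours and 72 hours, and use the rest of the week to see whether the returned protein stays outside.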